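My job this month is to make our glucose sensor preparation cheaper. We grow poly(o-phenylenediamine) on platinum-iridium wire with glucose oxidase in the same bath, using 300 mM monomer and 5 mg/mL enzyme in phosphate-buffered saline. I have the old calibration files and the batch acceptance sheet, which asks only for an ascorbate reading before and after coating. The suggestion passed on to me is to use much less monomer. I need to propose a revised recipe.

What would tell me that a cheaper sensor still works? The acceptance sheet would not. Even dilute monomer seals the wire, so I could lose nearly all the active enzyme and pass every batch. It is tempting to think that less monomer leaves more room for enzyme, but that ratio does not predict loading. At 10 mM, I might keep only a few percent of the signal.

So I will hold the monomer at 300 mM and cut the enzyme to 1 mg/mL, which should preserve sensitivity. Only afterward will I step the monomer down. Other groups' experience is mixed and no safe minimum is known, so each step needs several wires and undiluted controls.

For every wire, I will fit current density to J = Jmax/(1 + KM/[glucose]) and watch for a falling Jmax. I will also divide the glucose slope by the peroxide slope, expecting about 2%, to separate enzyme loss from detection faults. The deciding number, which belongs on the sheet, is ascorbate current over glucose current at 1 mM each. Lowest wins.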